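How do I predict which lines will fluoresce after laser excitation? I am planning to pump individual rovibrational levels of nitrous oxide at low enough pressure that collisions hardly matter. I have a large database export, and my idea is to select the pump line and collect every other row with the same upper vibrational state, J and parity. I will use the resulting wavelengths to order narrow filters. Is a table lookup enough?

It is enough once you know that those rows really share an upper level. Upper J usually comes from the P/Q/R field, and even a respected database can have that field wrong on many lines with good positions, strengths and lower states. Your lookup would then omit real emission lines and include others from levels you never pumped, so you could buy the wrong filters.

Follow the reference codes to the source list. Find each line there by its exact lower-state assignment, wavenumber and intensity, leaving the upper rotational labels out of the search. Start with 0.005 cm⁻¹ and a factor of two, under equal temperature and abundance conventions, and see whether the pairs survive changing those limits.

Now compare labels. To settle a dispute, calculate E″ + ν and test it against reliable energies for the allowed levels at J″ − 1, J″ and J″ + 1. This also works if the source is unavailable. Fix branch and parity in new columns, including for your pump line, and run the lookup on those.

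The fault is not established for databases generally, so you may find nothing to fix.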